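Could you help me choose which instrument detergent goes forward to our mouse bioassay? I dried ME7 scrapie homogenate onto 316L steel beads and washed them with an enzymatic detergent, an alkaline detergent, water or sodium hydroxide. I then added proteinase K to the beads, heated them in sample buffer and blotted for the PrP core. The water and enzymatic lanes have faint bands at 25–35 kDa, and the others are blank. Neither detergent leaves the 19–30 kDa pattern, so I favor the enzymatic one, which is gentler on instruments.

Hold that choice, because the enzymatic lane may contain residual prion protein. When PrP is dried and digested on steel, the resistant fraction can fade without moving down the gel. Your water control also lacks the shifted pattern, so your criterion would pass water as a decontaminant.

First, repeat the blot with infected and uninfected beads, dried and washed identically, and both free homogenates. Run each with and without proteinase K.

Next, confirm that both bead types give solid signal before digestion, that both uninfected samples clear afterward, and that infected homogenate drops by 6–8 kDa. If uninfected beads keep any signal, titrate the enzyme until they clear. These checks matter because the unshifted pattern rests on narrow, qualitative evidence.

Once the controls pass, count every surviving PrP band on infected beads as contamination, whatever its position, and compare each detergent with water and sodium hydroxide. If your present pattern holds, advance the alkaline detergent. Its blank lane makes it a candidate, but only the bioassay can establish loss of infectivity.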